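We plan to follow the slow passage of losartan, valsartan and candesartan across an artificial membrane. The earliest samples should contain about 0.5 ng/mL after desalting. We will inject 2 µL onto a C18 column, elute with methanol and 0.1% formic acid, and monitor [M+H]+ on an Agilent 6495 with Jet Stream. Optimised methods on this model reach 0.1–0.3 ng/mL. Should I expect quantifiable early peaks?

You are borrowing a limit because the instrument matches. Limits belong to whole methods, though, and an ingredient that barely matters for one chemical family can govern the response of another.

For sartans, the additive is such an ingredient. With formic acid your limits could be nearer 1–3 ng/mL, so the early samples might look empty and suggest a lag in transport that doesn't exist.

On your source, 1 mM ammonium fluoride raises most sartan responses about tenfold, while negative-mode herbicides and perfluorinated acids shift by merely 20–40%. Nobody knows why, and the figure rests on one laboratory's work. Start with fluoride, and compare it with formic acid using replicate 5 ng/mL standards, a thorough flush and wide acquisition windows. Before sampling, confirm that each drug's weaker transition has a signal-to-noise ratio of at least 10 at 0.5 ng/mL.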